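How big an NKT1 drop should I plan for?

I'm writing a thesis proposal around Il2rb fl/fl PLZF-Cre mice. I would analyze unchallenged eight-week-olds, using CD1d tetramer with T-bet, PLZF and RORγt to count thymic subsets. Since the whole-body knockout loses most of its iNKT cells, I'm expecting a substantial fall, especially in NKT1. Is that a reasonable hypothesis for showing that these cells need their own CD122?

Plan for no drop. This cross has normal thymic iNKT numbers, stages and subsets. Hardly any cells have deleted at stage 0, and some still haven't by stage 3. Mature cells that have deleted show much less CD122 and Bcl-2, but some receptor stays on their surface. Their stage distribution matches that of undeleted cells, so escapees can't be the whole explanation. The timing and the remaining receptor are the likely reasons.

Add a CD122 panel so you can say what loss your mice actually experience. Split tetramer-positive cells into stages 0 to 3 using CD24, CD44 and NK1.1, and run Cre-negative littermates and a background control alongside. At each stage, subtract background from the mutant and littermate intensities, then divide the first by the second. If your allele reports deletion, do this separately for deleted and undeleted cells.

Normal NKT1 counts with receptor still present won't make CD122 dispensable. Rewrite this aim as a test of partial loss, and propose mixed knockout and wild-type bone marrow chimeras as your first attempt at the cell-intrinsic question.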